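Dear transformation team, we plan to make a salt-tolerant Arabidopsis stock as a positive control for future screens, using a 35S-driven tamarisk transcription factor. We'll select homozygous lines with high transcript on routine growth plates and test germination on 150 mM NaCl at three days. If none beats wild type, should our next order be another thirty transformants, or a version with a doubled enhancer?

Both orders would chase higher expression before the challenge, although protection depends on what is there during it. Stress can turn a promoter down or destabilise a message. If salt removes your tamarisk transcript, more lines selected the same way could fail in the same way, and you might abandon a useful gene.

We'd first check whether it does. Compare your existing lines and wild type on 0 and 150 mM NaCl at 48–72 hours, with three independent pools apiece and references that are steady on both. Retest any lines that stay high on salt.

If independent lines all lose the transcript, ask us for an unrelated reporter with the same promoter and terminator. If that stays stable, look in your transcript for matches to stress-induced Arabidopsis microRNAs. These are one possible cause of such losses, though unproven. We can then disrupt candidate sites with synonymous changes, but only once you've seen a drop. Any new lines should again be measured on both media and chosen by their level on salt.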